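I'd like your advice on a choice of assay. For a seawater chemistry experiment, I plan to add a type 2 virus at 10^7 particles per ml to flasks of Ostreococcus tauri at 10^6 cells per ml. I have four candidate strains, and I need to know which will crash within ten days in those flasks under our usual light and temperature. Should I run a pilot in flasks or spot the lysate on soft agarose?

You are asking whether a liquid culture will crash at a fixed dose under fixed conditions, and a flask pilot measures exactly that.

The choice takes more care when the aim is to map host range. Weakly susceptible O. tauri strains can clear in soft agarose without lysing in liquid, for reasons still unknown, so calling a strain resistant warrants both assays. You are making no such claim. A strain that cleared on a plate but kept growing in your flasks would still be no use for your experiment.

Set up triplicate flasks of each strain at your planned cell and virus concentrations, alongside uninfected controls. Use the lysate, medium, volume, light and temperature intended for the main run. Measure chlorophyll fluorescence daily for the ten days and inspect the whole curve, since a decline can be slow or followed by regrowth. Describe any survivor as showing no lysis at that dose within that period.

Run the flask pilot alone, and choose a strain that collapses consistently within your window.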